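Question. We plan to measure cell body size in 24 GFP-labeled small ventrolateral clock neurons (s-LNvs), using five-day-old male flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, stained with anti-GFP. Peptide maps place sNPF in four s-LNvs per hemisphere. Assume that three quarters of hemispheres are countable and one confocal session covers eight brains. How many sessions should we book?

Model answer. The schedule depends on a label reaching every member of a known population. Labels can skip whole subgroups while working well elsewhere. Small tracer injections in young mice, for example, miss the earliest-born cortical neurons, which then get assigned to the wrong class.

Here the map counts cells containing peptide, but we can measure only those that the driver reveals. Trusting it would mean dissecting four brains and falling far short.

In the one sNPF-GAL4 line with counts, even this stained reporter shows under 0.5 s-LNvs per male hemisphere and about zero in females. The figures rest on few flies, so first pilot our males, identifying s-LNvs by PDF and Timeless staining and scoring GFP within them. Divide the cells required by twice the product of positives per hemisphere and the countable fraction. At 0.4 positives, that gives 40 brains, so provisionally book five sessions. If the pilot yields almost nothing, switch to PDF-GAL4.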